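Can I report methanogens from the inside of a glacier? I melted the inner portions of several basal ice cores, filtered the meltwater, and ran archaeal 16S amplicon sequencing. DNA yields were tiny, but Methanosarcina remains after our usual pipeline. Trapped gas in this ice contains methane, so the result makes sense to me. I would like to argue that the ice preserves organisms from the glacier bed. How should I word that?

The wording depends on whether you sequenced controls that could detect archaea. Extraction blanks can yield methanogens, and clean ice supplies little DNA to compete with them. If your pipeline screens against a published contaminant list, it will probably miss them, because such lists were built mainly from work on bacteria. The methane makes your interpretation plausible, but cannot tell you where the DNA originated.

Put your field blanks, core rinse water, extraction blanks, and no-template reactions through the same archaeal PCR, and sequence them all, with or without a band. Before removing anything, compare Methanosarcina variants at single-nucleotide resolution, noting how many reads and how many libraries each has. A match in laboratory blanks points toward the lab, while a match only in field controls points toward sampling. Also consider whether barcode errors carried real ice reads into a blank.

Write "probably indigenous" for variants found repeatedly in ice but not in controls, and "possible contaminant" for those similarly represented in both. Without controls, state that contamination could not be excluded. Your detection may still be real.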